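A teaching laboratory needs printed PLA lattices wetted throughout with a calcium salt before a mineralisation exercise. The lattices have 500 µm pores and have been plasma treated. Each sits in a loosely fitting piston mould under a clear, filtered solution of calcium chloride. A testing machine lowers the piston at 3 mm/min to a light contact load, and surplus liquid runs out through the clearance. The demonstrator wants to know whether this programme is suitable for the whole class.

Keep the 3 mm/min programme, making sure that each lattice stays submerged throughout the stroke. Stop well below the yield load of a spare. Then remove the lattice, wipe its outside without wicking liquid from the pores, and weigh it. Divide the mass gained by the density of the solution and compare the result with the pore volume, which is the outer volume minus the polymer volume. A shortfall suggests trapped air, which a brief vacuum treatment under the solution helps to remove.

Piston speed would deserve attention if the mould held a concentrated ceramic slurry. Slow pressing in a draining mould can leave such a slurry largely outside the scaffold, probably because water escapes while the particles stay behind and pack into a stiff mass. That situation calls for about 100–200 mm/min straight to the target force.

Here, however, the calcium salt is dissolved. The liquid leaving through the clearance has the same composition as the liquid remaining, so drainage cannot thicken it. The ordinary slow stroke is suitable, and it makes a light load easy to control.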